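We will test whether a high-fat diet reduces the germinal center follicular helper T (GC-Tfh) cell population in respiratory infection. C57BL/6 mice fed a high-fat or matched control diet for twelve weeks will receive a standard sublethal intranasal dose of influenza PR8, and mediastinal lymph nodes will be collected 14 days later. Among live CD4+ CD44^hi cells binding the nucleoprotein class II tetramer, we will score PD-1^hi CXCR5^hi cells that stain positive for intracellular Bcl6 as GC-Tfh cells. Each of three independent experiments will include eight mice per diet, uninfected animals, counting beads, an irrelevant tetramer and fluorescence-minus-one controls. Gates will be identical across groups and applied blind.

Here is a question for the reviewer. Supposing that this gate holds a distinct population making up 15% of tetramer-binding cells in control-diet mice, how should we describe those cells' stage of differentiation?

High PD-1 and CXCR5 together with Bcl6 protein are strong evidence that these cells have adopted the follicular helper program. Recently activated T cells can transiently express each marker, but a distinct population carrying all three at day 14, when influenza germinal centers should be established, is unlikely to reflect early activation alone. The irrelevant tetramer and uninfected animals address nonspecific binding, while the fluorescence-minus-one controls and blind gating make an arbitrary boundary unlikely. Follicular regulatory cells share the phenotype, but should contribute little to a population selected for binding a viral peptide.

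Could cells with that program still be precursors? That would be a real concern around day 6 or 7, before germinal centers have formed. Cells may then occupy the high gate with only intermediate Bcl6, which a positive or negative score would conceal, although laboratories differ on how immature those early cells are. These nodes, however, are collected at day 14, around the peak of the germinal center response to PR8. By then precursors should lie mainly at intermediate PD-1 and CXCR5, and a distinct high population with Bcl6 protein meets the usual definition of the germinal center stage.

I would describe the 15% as nucleoprotein-specific GC-Tfh cells, the mature effector stage of follicular helper differentiation. Staining some leftover suspension for germinal center B cells is an inexpensive way to confirm the expected timing in your own mice, but the description need not wait for it. Keep the gate and carry out the diet comparison as planned, reporting both frequencies and numbers per node.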